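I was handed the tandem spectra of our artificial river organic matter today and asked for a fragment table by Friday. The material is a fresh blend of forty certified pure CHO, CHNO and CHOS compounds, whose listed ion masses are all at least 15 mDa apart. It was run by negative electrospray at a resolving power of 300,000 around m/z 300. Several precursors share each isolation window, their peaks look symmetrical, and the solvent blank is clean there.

My first question is whether I can trust the precursor formulas enough to filter on them. With real river water I would hesitate. A tidy peak, especially one labelled CHOS, could include an unresolved ion containing phosphorus, chlorine or fluorine. I would have to compare raw mass differences with losses of those elements before a filter threw the evidence away.

That requires another composition lying within about a peak width. My width is 300/300,000 Da, or 1 mDa. Every ingredient in this bottle is known, and the nearest pair is fifteen widths apart. The blank adds nothing. There is no unknown composition to uncover, so ordinary subformula annotation is right, and this is how I will do it.

First, I will recalibrate using the expected water and carbon dioxide losses, since a mass offset would spoil every later comparison.

Second, I will pair each precursor with its certified formula, allowing for deprotonation.

Third, I will subtract each measured product m/z from each singly charged precursor m/z in the same window.

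Fourth, I will assign CHNOS losses to those differences and retain the ones the precursor has enough atoms to supply. I will try ±0.2 mDa, then adjust it to the errors I see. Conveniently, every component is a standard.

Fifth, I will label fragments that could come from two precursors as shared. The peaks are resolved, but the ions were still fragmented together, so a fit does not establish the parent. If an ambiguous fragment matters, I can run the candidate compounds singly.

Last, I will tabulate precursor, product, loss and mass error, along with precursor intensity, because stronger peaks tend to collect more matches. A short list may just mean that an ion is weak or hard to break. I see no reason to widen the element set or book more instrument time before starting.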